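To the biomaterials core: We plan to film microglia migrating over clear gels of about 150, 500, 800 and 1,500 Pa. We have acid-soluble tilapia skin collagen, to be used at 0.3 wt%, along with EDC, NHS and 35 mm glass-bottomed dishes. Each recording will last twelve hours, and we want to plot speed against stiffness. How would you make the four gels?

You will be getting four materials from one recipe by changing a dose, with two reagents acting together. Such a series is predictable only where the response rises regularly, and that can depend on the proportion between the reagents as well as their amount.

Here EDC is the dose and NHS its partner. At the customary NHS:EDC molar ratios of 0.5 or 1, this collagen's stiffness loses its linear response, for unknown reasons. Your gels could miss their targets and distort the speed curve.

Hold the ratio at 0.1, where stiffness climbs steadily before levelling off. Use final EDC concentrations of 22, 37, 53 and 100 mM, with 2.2, 3.7, 5.3 and 10 mM NHS. Don't add a softer point at 10 mM, which is too little for a stable gel. Keep the collagen in HCl at pH 3, hold NaCl constant, and add no neutralizing buffer, since it encourages cloudy fibrils. Mix ice-cold, pour 2 mL per dish, leave overnight at 25 °C, and wash six times in PBS for 40 minutes each. Send us spare gels at 22, 50 and 100 mM so that we can calibrate your lot by rheometry.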